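This guidance is for testing whether a biological process depends on zinc using the chelator TPEN. The usual design, which reverses a TPEN effect with zinc, risks crediting zinc for another metal's role. In copper-loaded fibroblasts, expect 10 µM TPEN for five hours to remove about a third of the copper and two thirds of the manganese, along with half the zinc.

In aerated, zinc-free buffer, TPEN strips nearly all Cu(I) from the strong ligand bathocuproine disulfonate within minutes. Oxygen drives this by converting TPEN-bound Cu(I) to the much more stable Cu(II) complex, and without oxygen only about a third transfers. Preloading TPEN with equimolar zinc blocks capture over those minutes, probably because zinc leaves TPEN slowly. Zinc rescue therefore cannot distinguish zinc removal from copper removal.

Before crediting zinc, check whether selective copper removal reproduces the effect, and read viability in every group. If a copper chelator mimics TPEN while its copper-loaded form is inactive and nontoxic, pursue copper, though zinc may still contribute. Before trusting a negative result, confirm that copper fell, for example by inductively coupled plasma mass spectrometry, which reports total rather than mobile metal.

The first design to try compares vehicle, TPEN, the membrane-permeant Cu(I) chelator PSP-2, and PSP-2 preloaded with equimolar Cu(I). One option for cultured cells is 10 µM chelator for five hours. In copper-loaded fibroblasts, this PSP-2 dose roughly halves copper while sparing zinc, iron and manganese. For mouse optic nerve crush, one option is to inject the eye immediately with 100 µM TPEN or 50 µM free or loaded PSP-2. Both free chelators promote axon regeneration there, and TPEN probably acts through copper, although a separate zinc effect remains possible. The loaded control may not be inert, as fewer retinal ganglion cells survive with it than with free PSP-2, which itself gives about the same survival as vehicle.

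The oxygen mechanism and zinc block hold for a synthetic ligand in buffer, while copper-loaded cells might simply surrender excess Cu(I) directly. Free zinc also matters: a cytosol-like 1 nM limits capture in buffer to about a tenth over a few minutes. For unsupplemented cells, tissues or low oxygen, include the copper controls anyway when they are cheap, and measure copper loss before committing to a costly animal study.

Zinc-loaded TPEN remains appropriate for asking whether an effect requires unoccupied chelator. By default, report a zinc-reversible TPEN effect as probably metal-dependent, and name zinc only after checking copper and manganese and obtaining independent evidence, such as zinc transporter manipulation.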